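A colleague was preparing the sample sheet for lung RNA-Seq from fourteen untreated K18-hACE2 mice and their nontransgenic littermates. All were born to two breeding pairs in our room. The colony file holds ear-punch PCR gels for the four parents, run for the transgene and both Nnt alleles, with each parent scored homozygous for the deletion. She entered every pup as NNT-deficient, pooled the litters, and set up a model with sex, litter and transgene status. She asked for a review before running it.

Her entries are right, and the analysis can go ahead.

Labeling K18-hACE2 mice as deficient goes wrong when the label rests on a supplier's description or a history of backcrossing. The line was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt, so even purchased animals can carry a working copy. Such mice need individual genotyping. Here, however, all four parents were tested for both alleles and are homozygous for the deletion. They have no intact copy to pass on, so neither PCR on the pups nor a search of their reads is needed.

She can finish the job as follows.

1. Enter each pup's dam and sire on the sheet, with a reference to the parental gels, so that a reader can trace the evidence.
2. Record Nnt status as "homozygous deletion, inferred from PCR-verified parents." Keep supplier and breeding history in their own columns, because the deletion does not show that the rest of the genome is pure C57BL/6J.
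3. Tabulate sex and litter against transgene status to confirm that their effects can be separated.
4. Run the usual read quality checks, quantify genes, filter those with very low counts, and normalize the libraries.
5. Fit the planned model with sex, litter and transgene status, and correct for multiple testing. Leave Nnt out, since a genotype shared by every animal cannot explain differences among them.

She should expect some Nnt counts in the output, because the deleted allele is still transcribed. Those counts do not contradict her labels. If she later blots tissue from these pups, she should expect no full-length NNT.

Future litters from these two pairs can be labeled in the same way. Any replacement breeder, including one bought directly from Jackson, needs its own test first.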